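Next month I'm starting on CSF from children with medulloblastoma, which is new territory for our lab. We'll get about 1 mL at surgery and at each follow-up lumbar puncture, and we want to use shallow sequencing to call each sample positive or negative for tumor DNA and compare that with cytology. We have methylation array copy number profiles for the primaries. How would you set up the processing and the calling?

I'd sequence cell-free DNA from the supernatant to about 1–2× and call positives from copy number, guided by each primary. Low input will be your main difficulty, so practice on 0.1–1 ng of fragmented DNA first.

- Collect into low-bind tubes, separately from the cytology aliquot, and before tumor manipulation at surgery. Within an hour or two, spin at about 500 g for 10 minutes, respin the supernatant at high speed, and freeze it and the pellet at −80°C.
- Extract everything with a cfDNA kit, eluting in about 20 µL. Make libraries even when Qubit reads nothing, using a low-input kit, unique dual indexes, no shearing and roughly 12–15 cycles. Include blanks.
- Run ichorCNA with 1 Mb bins against similarly prepared non-tumor CSF, setting thresholds on held-out controls and dilutions.
- Call positive for clear arm-level changes matching the array, or convincing new ones, since relapses evolve. Call negative only when a flat profile passes unique read and noise limits, and otherwise call it indeterminate.

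Check the arrays now, because tumors with flat genomes need a mutation or methylation assay instead. Record blood contamination, sampling site and days since surgery, as positives in the first two weeks may reflect the operation. Score blind to cytology, and judge disagreements against MRI and follow-up, because cytology misses disease.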